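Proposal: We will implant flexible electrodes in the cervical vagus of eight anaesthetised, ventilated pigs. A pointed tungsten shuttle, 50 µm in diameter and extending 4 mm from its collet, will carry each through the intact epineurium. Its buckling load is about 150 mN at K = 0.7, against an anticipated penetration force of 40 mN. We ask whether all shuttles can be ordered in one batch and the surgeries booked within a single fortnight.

Review: This timetable rests on an end condition that the apparatus does not enforce. The collet secures one end of the shuttle, but the other merely touches something curved and compliant. Wherever a compressed rod depends on such a contact, its strength can change from one push to the next, falling about eightfold if the contact offers no lateral resistance.

The vagus is a tough cylinder that can roll and may move with each breath. With an unrestrained tip, the shuttle would carry about 19 mN, less than half the anticipated force. A single order and consecutive surgeries could thus commit all eight animals to an unreliable tool.

Pointed shanks with comparable paper margins do buckle on excised ganglia, probably because the tip skates or the tissue shifts. The evidence is limited and its extension to living vagus is an expectation, but I would adopt fixed-free, K = 2, as the starting requirement. At 40 mN, that means a diameter just over 60 µm, or an exposed length of about 2.7 mm. Revise the force for any thicker wire, then add a separate allowance for variability.

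Before placing the order, schedule repeated insertions into fresh nerve with realistic slack, angles and motion, recording force and video. A secured, flat phantom could conceal the problem. Compare any failure loads with the predictions for K = 0.7, 1 and 2, and book the animals once the shuttle punctures consistently.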